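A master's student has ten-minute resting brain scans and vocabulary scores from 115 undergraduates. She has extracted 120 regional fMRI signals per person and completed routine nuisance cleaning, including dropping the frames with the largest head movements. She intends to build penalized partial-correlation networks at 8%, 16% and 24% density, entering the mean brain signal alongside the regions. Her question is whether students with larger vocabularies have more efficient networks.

Question 1: Can she assume that these networks are free of motion effects?

Answer: No. Motion dependence survives nuisance cleaning and censoring. With graphical lasso, it is prominent from roughly 5% to 25% density, which covers all three of her choices. It fades only in denser graphs.

Question 2: Partial correlation conditions on all other inputs, so does entering the mean signal protect her?

Answer: She should expect essentially no protection. What reduces motion dependence is removing that signal before estimation. For each region, she should fit x = a + b·g + e by least squares, where g is the global mean, then give graphical lasso only the 120 residual series. The penalty may suppress an added node's edges, whereas regression involves no shrinkage, but this explanation is unproven.

Question 3: How can she tell whether it helped?

Answer: The supporting evidence is narrow, so she should build density-matched networks with and without regression. She can correlate efficiency with mean framewise displacement in each and bootstrap the difference, resampling the same students for both. She should also report both vocabulary results, because global regression can distort differences between people.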